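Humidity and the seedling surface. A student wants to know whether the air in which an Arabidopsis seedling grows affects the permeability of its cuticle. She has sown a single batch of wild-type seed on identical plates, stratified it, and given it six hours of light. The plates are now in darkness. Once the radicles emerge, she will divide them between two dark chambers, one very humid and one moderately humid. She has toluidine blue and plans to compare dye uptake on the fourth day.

Seedling staining can mislead when it is used to judge the barrier built during seed development. An embryo may exclude dye normally and become leaky only after germination, so claims about embryogenesis require dissected, fully expanded, immature embryos. Here, all the seeds come from one batch, and the treatments begin after germination. Both groups have the same embryonic history, and the question concerns the seedling itself. The student should proceed as planned.

1. Assign several plates to each chamber at random, handling them under a dim green safelight. Keep the temperature equal, allow chamber air to reach the seedlings, and check that the agar does not dry out.

2. Let the seedlings complete four days in darkness. Note any difference in growth between the groups.

3. Prepare one batch of 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween 20. For 100 mL, use 50 mg of dye and 0.4 mL of detergent, made up with water.

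4. Set aside undyed seedlings from each chamber as colour references. If a known permeable mutant is available, use it to confirm that the stain works.

5. Flood the remaining plates for one minute, making sure that the shoots are covered. Time every plate in the same way.

6. Pour off the stain and rinse gently with water. Avoid gripping the seedlings, because wounds admit dye.

7. Photograph both groups under identical lighting. Record the fraction of seedlings with stained shoots and the extent of the colour, leaving out visibly injured individuals.

8. Compare the treatments plate by plate, then repeat with the chamber settings exchanged.

Consistently stronger staining in one group indicates that seedlings grown at that humidity have a more permeable surface. The conclusion applies to this hydrophilic dye, and it does not reveal how much cutin the seedlings contain.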